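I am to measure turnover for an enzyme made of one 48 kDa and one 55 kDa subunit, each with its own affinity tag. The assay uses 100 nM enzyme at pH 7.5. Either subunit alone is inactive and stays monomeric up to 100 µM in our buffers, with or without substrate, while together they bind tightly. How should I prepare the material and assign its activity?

With subunits this close in size, a gel filtration peak would look much the same whichever two had paired. Things that travel together get counted together, as when an unidentified protein running between the tubulins on a blot is scored as modified tubulin. In dimer preparations, a competing homodimer can supply half the particles even after both tags have been used.

That requires a subunit that binds itself, though. Mine remain single at a thousand times the assay concentration, even with substrate, so there is no rival dimer to hide in the peak.

I'll coexpress them, purify on each tag in turn and collect the dimer peak from gel filtration. Then I'll divide the initial rate by the dimer concentration and report heterodimer turnover.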